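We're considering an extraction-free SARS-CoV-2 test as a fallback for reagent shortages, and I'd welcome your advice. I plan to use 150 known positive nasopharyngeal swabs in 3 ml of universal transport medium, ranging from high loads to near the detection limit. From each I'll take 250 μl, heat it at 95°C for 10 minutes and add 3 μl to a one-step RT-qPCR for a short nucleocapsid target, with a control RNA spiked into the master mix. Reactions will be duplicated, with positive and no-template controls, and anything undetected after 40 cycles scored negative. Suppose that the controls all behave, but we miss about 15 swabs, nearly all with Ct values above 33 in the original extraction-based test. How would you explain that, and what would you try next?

I first want to know how much swab fluid each test actually sees. A typical extraction might concentrate 200 μl into 50 μl and use 5 μl, equivalent to 20 μl of specimen. Your 3 μl is about sevenfold less, costing nearly three cycles. If Ct 33 represents roughly tens of copies, weaker samples now supply only a few, or none.

Could heating destroy the RNA? The spiked control can't tell me, because it skips that step, although its normal behaviour argues against substantial inhibition. Divalent ions in the medium do promote cleavage at 95°C, but a short amplicon survives considerable fragmentation. To rival the volume effect, heating would have to destroy about 85% of targets. I'd expect a smaller loss, which could tip borderline samples without being needed to explain the pattern.

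The original Ct values also predate storage and any thawing, so that loss doesn't cancel between methods. It should be modest in properly frozen specimens.

I therefore read this as about 90% detection, with misses at the detection limit mainly because less template enters the reaction. I'd re-extract the missed specimens alongside a repeat direct test, then try 5 μl or a proportionally larger reaction, watching the control for inhibition. Extracting heated and unheated aliquots would measure any heat penalty and show whether five minutes is worth trying. The method is a reasonable fallback, with extraction reserved for negatives where clinical suspicion remains high.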